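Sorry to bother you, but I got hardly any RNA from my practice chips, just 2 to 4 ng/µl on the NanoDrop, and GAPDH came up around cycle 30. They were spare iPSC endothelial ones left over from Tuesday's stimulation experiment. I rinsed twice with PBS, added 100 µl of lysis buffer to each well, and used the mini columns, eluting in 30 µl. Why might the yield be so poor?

My best bet is that there were very few cells left to lyse. Chips hold few to begin with, and leftovers may have lost more through stimulation or missed feeds. Did these get cytokines on Tuesday, and were they still confluent? Any photos from before lysis would help settle it.

1. Cells may have died or washed off. iPSC endothelium can be sensitive to cytokines, and two rinses remove loosened cells. Look before and after rinsing, and use one gentle wash with warm PBS containing calcium and magnesium, or none. If only stimulated chips are sparse, check Tuesday's experiment for cell loss too, and try tenfold and hundredfold lower doses. If they were brain-type cells (EECM-BMECs) given TNF-α, IL-1β and IFN-γ together without serum, even 50 pg/ml of each can cause loss overnight, so titrate up from 1 pg/ml to find what your line tolerates.
2. The yield may be normal for the chip. At roughly 10 pg per cell, 10,000 cells give about 100 ng, and your readings work out to 60 to 120 ng. Pool two or three chips on a micro column and elute in about 14 µl.
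3. Lysis or recovery may have been incomplete. Make sure the buffer reaches the cells, particularly inside channels, leave it for a couple of minutes, and pipette up and down. Check that the cells have gone, then top up to the kit's lysis volume, often 350 µl, before adding the matching ethanol.

The NanoDrop is unreliable this low, so use a high-sensitivity Qubit or RiboGreen assay if you can. GAPDH at cycle 30 is late even for your readings, suggesting less RNA than reported, degradation or poor reverse transcription.

Next time, extract a healthy, untreated chip alongside a similar number of cells from a plate, and include a known good RNA in the reverse transcription. If only the chip fails, work on lysis in the chip. If both extractions fail, check the kit, including whether ethanol was added to the wash buffers. If the good RNA is also late, the problem is in the RT-qPCR.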